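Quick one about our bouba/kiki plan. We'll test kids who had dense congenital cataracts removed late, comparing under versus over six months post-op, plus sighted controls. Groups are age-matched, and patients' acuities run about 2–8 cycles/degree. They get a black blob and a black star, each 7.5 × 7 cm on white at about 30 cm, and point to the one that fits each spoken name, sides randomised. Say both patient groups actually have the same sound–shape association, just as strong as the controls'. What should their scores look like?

Let's start with what reaches the eye. At 30 cm, each shape spans about 14 degrees. Even at 2 cycles per degree, we get roughly 28 cycles across it, with resolvable detail of about 1.3 mm on the page. The spikes and lobes should be a centimetre or more long.

We might worry that vision sharpens after surgery, so that the later group scores better just by seeing better. For that to happen, the earlier group would have to struggle to tell spiky from rounded. Blur will soften the star's tips, but the tapering arms and deep notches are several times larger than the poorest child's resolution limit. Black on white also gives us nearly maximal contrast, which protects against reduced contrast sensitivity. Going from 2 to 8 cycles per degree should therefore add little to this choice.

Next we ask what the viewing distance does besides setting size. Eyes without their natural lenses cannot accommodate, and 30 cm demands about three dioptres. Without near correction, we could get a few millimetres of blur on the page, as a rough estimate. That still leaves a recognisable star and blob, and the children's usual near correction would reduce it further. The white background could add some glare, but in ordinary diffuse light it is unlikely to hide outlines this bold.

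So, if the association really is equally strong, we should see both patient groups choosing the blob for "bouba" and the star for "kiki" well above the 50% chance level, at about the controls' rate. If controls score, say, 80–90%, patients should land near that too, with no systematic gap between those under and over six months post-op and little dependence on acuity. Scores near chance in either group would not be explained by these acuities.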